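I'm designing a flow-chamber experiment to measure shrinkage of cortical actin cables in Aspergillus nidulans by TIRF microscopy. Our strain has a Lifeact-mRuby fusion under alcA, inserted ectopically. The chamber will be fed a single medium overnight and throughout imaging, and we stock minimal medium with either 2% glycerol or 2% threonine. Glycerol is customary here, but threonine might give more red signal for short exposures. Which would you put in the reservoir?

Most people would pick glycerol as the gentle setting, but with ectopic alcA-driven Lifeact it can already yield enough probe to slow cables about sixfold. Dynamics are suppressed with mRuby as well as GFP fusions, and TIRF cannot undo a change in the cables themselves. Threonine alone is also unsuitable, as it causes swollen tips and extra branching.

Add exactly 0.01% glucose to your 2% threonine medium and grow overnight at 28°C. In the Lifeact-GFP strain where it is established, this mixture expresses less than glycerol does and largely restores dynamics. Budget for less than a tenth of the tip brightness, and avoid 0.1% glucose, which leaves hardly any signal.

Your insertion may need a different glucose level, so run a few chambers around 0.01% and one with glycerol. Capture frames every 100–200 ms for 30–60 s, scoring only ends that stay in focus. For reference, film a separate single-copy, native-locus alcA GFP-tropomyosin strain on 2% glycerol.

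If cables remain sluggish or fade before accelerating, move to a verified single-copy transformant or the tropomyosin marker. If they become shorter and faster, fill the reservoir with the dimmest mixture you can track.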